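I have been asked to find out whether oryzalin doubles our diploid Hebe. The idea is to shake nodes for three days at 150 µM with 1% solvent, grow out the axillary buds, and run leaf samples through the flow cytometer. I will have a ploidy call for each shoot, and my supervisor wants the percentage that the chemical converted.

That percentage needs a baseline. One Escallonia rosea accession gives a few polyploids after drug-free shaking with solvent, and they also arise spontaneously in regenerating Phalaenopsis and Gentiana. I should check Hebe before giving oryzalin all the credit.

I will randomize nodes from one stock between oryzalin and solvent alone, with several jars each and identical shaking and timing. Allowing for heavy losses, I want about 60 control survivors. After testing one shoot per surviving node, I will calculate treated proportion minus control proportion, with a confidence interval, separately for tetraploids and mixoploids.

Is this certain to settle the question? No. The control covers polyploids from the stock, handling and regrowth, but a small drug effect can be lost in sampling noise. Even 60 diploid controls only put the background probably below 5%. That is enough to accept a high yield almost as it stands, but too little to vouch for a low one.

I will credit oryzalin with a clear excess. Otherwise I will report any polyploids as recovered, with its contribution unresolved.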